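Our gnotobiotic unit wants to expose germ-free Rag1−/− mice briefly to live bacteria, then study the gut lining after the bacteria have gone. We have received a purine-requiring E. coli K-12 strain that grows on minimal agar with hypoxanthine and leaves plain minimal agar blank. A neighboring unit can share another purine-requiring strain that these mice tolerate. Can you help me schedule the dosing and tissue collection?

Your schedule depends on whether the bacteria divide in the gut, which blank agar cannot tell you. Food and shed cells supply purines, so an unreverted auxotroph might settle in permanently.

Get your neighbors' strain and compare how little purine each needs. After two washes, start duplicate low-density cultures with no hypoxanthine and with a doubling series from 0.25 to 512 µM. Take viable counts at a fixed time in three separate runs, and plot them to find where growth first exceeds the unsupplemented control and where it plateaus. If yours starts at a few micromolar or less, or far below theirs, plan on replication and seek a more stringent auxotroph. Bear in mind that even a tolerated strain may persist.

Culture offers no proven cutoff, so pilot your dose in a separate isolator for at least four weeks, including wild-type mice and humane endpoints. Follow fecal counts and inflammatory markers throughout. Replate isolates with and without hypoxanthine, since expansion with continued dependence suggests rescue. Set collection dates only after confirming clearance.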